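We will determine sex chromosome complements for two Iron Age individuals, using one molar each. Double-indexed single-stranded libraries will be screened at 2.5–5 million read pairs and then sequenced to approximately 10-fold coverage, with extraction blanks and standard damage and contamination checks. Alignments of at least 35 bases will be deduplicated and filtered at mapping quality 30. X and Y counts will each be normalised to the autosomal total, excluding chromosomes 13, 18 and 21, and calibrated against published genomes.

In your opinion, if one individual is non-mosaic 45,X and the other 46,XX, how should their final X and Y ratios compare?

The expected ratios follow from chromosome length and copy number. The X spans about 155 Mb and the retained autosomes about 2,600 Mb, so two X copies give a raw count ratio of roughly 0.06 and one copy roughly 0.03. Mappability shifts these values somewhat, which calibration against similarly processed genomes absorbs.

Poor preservation could leave so few reads that chance mimics a missing X. Yet even at 1% usable human DNA, screening would yield roughly 25,000 to 50,000 reads. At the lower figure, that means about 1,300 X reads for two copies and 650 for one, with counting errors of 3 to 4% against a twofold difference. Confusion becomes plausible only at around a thousand human reads or fewer. Tenfold coverage with fragments of roughly 50 bases represents some 600 million reads, making counting error negligible. Even if the libraries ran out of unique molecules at a hundredth of that target, the distinction would be secure.

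Contamination could also narrow the gap. Female DNA making up 2% of the human reads would move a single-X dosage from 0.50 to about 0.51, and reaching the midpoint would take about 50%. The same 2% from a male would add only 2% of a male Y signal. Contamination large enough to change either assignment should be evident in the planned checks.

The 45,X individual should therefore have an X ratio about half that of the 46,XX individual, roughly 0.03 against 0.06 in raw counts, or 0.5 against 1.0 when scaled to autosomal depth. Both Y ratios should be near zero, with only a similar trace of mismapped reads. The 45,X individual will thus match XY references on X and XX references on Y.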